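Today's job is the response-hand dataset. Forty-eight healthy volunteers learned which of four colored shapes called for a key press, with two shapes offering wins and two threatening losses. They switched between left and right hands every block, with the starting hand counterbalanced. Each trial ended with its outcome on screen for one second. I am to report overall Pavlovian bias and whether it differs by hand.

Do these alternating blocks need special treatment? They would if some concealed outcomes, since that can reduce pressing for loss cues and enlarge measured bias, possibly through caution or lowered perceived control. Here the outcome appeared on every trial with either hand, so that concern doesn't apply.

I'll use the ordinary accuracy contrast, (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win), for each person and hand. A paired comparison answers the hand question, and averaging across hands gives the overall bias. The four condition means go in the table as usual.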